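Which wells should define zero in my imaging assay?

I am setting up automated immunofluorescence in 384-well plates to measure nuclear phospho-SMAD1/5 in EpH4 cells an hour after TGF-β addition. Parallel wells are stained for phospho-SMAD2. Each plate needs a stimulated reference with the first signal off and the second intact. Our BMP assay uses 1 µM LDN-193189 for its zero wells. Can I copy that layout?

Best answer: Your zero would sit too high. That dose silences BMP signaling but leaves some TGF-β-driven SMAD1/5 phosphorylation, perhaps because drug-bound ACVR1 still presents SMAD1/5 to TGFBR1. Give the reference wells 1 µM LDN-193189 plus 0.125–0.25 µM SB-431542. Such mild TGFBR1 inhibition removes the leftover signal while largely sparing SMAD2, whereas 10 µM blocks both. Titrate on a pilot plate, and take the smallest addition that brings nuclear phospho-SMAD1/5 down to unstimulated levels while phospho-SMAD2 staining stays close to that with TGF-β alone.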